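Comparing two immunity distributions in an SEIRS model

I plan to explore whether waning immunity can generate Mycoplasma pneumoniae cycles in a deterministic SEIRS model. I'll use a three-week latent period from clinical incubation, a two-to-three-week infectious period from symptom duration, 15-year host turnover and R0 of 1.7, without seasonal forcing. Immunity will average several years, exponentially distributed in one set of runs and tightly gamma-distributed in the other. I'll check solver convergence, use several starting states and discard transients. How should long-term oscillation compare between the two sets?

The difference lies in how people return to the susceptible pool. With exponential immunity, those infected in one epidemic begin returning immediately and continue over many years. This smooths the supply of susceptibles, so each wave is smaller than the last. With a tight gamma distribution, they return together after a delay and fuel another epidemic, which can destabilise the endemic equilibrium.

Host turnover weakens that feedback, but not enough here. With four years of immunity and 15-year turnover, roughly three-quarters of recovered hosts are still present when their protection ends.

Clinical incubation and symptom duration are imperfect stand-ins for latent and infectious periods, so could they distort the comparison? An error of a week or two would shift the cycle length and how narrow the gamma distribution must be. However, both sets share these values, and the infection would still last weeks against years of immunity. That separation of timescales is what lets the delay drive oscillation, so the contrast should survive.

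Expect the exponential runs to show damped oscillations and settle to a constant endemic level, leaving flat trajectories once transients are discarded. The tightly gamma-distributed runs should settle into sustained multi-year cycles without seasonal forcing, with a period typically somewhat longer than the mean duration of immunity, roughly five years for four years of protection.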